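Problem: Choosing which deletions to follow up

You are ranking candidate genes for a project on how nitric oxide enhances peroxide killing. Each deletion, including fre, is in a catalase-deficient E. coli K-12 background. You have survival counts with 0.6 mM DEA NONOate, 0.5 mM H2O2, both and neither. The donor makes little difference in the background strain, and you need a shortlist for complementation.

Retest the background strain at 0.06 mM donor with 0.5 mM H2O2 before ranking anything. You need visible sensitization to identify genes required for it. The respiratory route to Fenton damage saturates at low NO, whereas 0.6 mM donor, useful when there is catalase to inhibit, brings enough protection to offset it. Your present counts could therefore lead you to discard the right gene.

1. Include 0.15 and 0.6 mM donor for comparison, and bracket the peroxide with 0.25 and 0.75 mM. Keep untreated and single-agent controls.
2. Score each combination as I = log10[S(both)/(S(donor) × S(H2O2))], where S is fractional survival.
3. Choose a condition with clearly negative I and rerun the deletion panel there.
4. Shortlist deletions that move I toward zero. Expect loss of fre, which encodes flavin reductase, to remove most sensitization.

Inspect peroxide-only survival too, because NO can protect strains that are already hypersensitive. If your medium or pH differs from LB at pH 8, locate the lowest donor dose that arrests oxygen use and explore up to five times that.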